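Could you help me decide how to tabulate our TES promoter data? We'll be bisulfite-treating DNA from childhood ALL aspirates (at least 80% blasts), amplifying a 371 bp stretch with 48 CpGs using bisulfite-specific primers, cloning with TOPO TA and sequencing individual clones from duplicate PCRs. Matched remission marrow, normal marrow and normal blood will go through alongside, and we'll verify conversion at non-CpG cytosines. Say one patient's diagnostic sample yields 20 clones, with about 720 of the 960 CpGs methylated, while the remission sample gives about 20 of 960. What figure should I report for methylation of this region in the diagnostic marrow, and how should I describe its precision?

Each bisulfite clone records the pattern on one DNA molecule, and neighbouring CpGs on a molecule tend to be methylated together. Your effective sample size is therefore nearer 20 than 960.

Converted methylated and unmethylated molecules differ in sequence, so they could clone unequally. However, their inserts are the same length and TOPO joining depends on the ends, so any preference should be modest. Even a twofold preference would mean a true value near 60%, within your sampling uncertainty, and could not explain the contrast with remission. Your result also fits a sample containing at least 80% heavily methylated blasts.

Report 75% methylation (720/960 CpGs, 20 clones), against about 2% in remission. Calculate the percentage for each clone and derive the confidence interval across clones, for example by bootstrapping. If clones are mostly either fully methylated or unmethylated, expect a standard error of roughly 10 percentage points and a 95% interval of roughly 55–90%. The interval will be narrower if the clones resemble one another.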